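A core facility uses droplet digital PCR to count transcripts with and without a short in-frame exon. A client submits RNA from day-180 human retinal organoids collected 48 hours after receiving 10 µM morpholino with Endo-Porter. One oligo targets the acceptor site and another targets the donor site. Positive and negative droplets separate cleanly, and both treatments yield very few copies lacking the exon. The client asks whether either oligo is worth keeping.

**1. What would be wrong with reporting that both oligos failed?**

That report would mistake a precise early count for the eventual effect. Skipping in mature retinal organoids can be slight at two days yet grow to roughly a third of transcripts over a month, or beyond half with weekly dosing. Slow entry and persistence in nondividing cells may explain this. Counting droplets cannot compensate for collecting the tissue too soon.

**2. What should the client do next?**

First, rank the two oligos in a short concentration series, accepting that they may separate only at harmful concentrations. Then choose the working concentration by lactate dehydrogenase release, starting near 10 µM. Expect toxicity from about 25 µM upward, however attractive the early skipping looks.

The most important step is to give the better oligo either once or weekly and harvest replicates each week for at least four weeks. Run a control oligo on both schedules in organoids of the same age, since exon inclusion changes with development. Log medium changes, which determine how long a dose stays available.

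Using Poisson-corrected copy numbers, calculate percent skipping as 100 × skipped / (skipped + full-length). If it is too low, add weeks or doses before increasing the concentration. If the final value is the highest, finding the peak requires later harvests.

**3. What is needed before interpreting the outcome?**

Confirm the loss of exon-containing RNA by quantitative PCR. Its percentage drop should approximate percent skipping if baseline inclusion is almost complete and total transcript is steady. Measure total RNA and protein too, because even an in-frame skip can reduce protein. Assess phenotypes at week four or later, and compare with a knockdown of all isoforms before crediting them to the exon.

The expected curve rests on little evidence, with none past a month. The client's weekly counts will show whether this exon follows it.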